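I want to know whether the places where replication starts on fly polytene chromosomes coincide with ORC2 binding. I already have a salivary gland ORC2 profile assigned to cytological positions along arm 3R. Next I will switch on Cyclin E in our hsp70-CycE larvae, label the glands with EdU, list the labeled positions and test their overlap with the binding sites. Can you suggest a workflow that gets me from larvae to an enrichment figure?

Most people would shock at 37 °C, wait two or three hours until every nucleus takes up EdU, and map the signal. Those nuclei are at mixed stages, however, so your list would include regions reached well after initiation, blurring any overlap. Uneven recovery from a transcription block is the suspected reason.

Build the list from larvae warmed to 35 °C for half an hour, which compresses entry into roughly 20 minutes. Use third instars close to pupation, when natural replication has mostly finished. After 70 to 90 minutes at room temperature, dissect, label for 7 to 10 minutes in PBS with 4 µM EdU, and fix directly. Fix your exact collection time with a pilot, sampling every ten minutes between 60 and 100 beside unshocked controls.

Map only nuclei with a few dozen bright sites and unlabeled compact bands. Check your 3R sites against natural early patterns, because agreement is established only for some regions. Then divide the observed ORC2 overlap by the mean overlap of randomly drawn regions matched for size and compaction.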